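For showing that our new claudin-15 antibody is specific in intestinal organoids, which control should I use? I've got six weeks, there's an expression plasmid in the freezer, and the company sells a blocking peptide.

Use a claudin-15 knockout in your own organoids, since losing the signal there is the strongest evidence of specificity. Six weeks is tight for clones, so I'd make edited pools. Electroporate Cas9 with two or three early coding guides, alongside a non-targeting control, and keep the cells in Y-27632 during recovery. Sequence at about a week and aim to stain and blot in weeks three to five. A mosaic pool is useful for staining, because negative patches sit beside positive cells. Judge junctions between two knockout cells, as a wild-type neighbour still contributes signal.

Meanwhile, transfect the plasmid into HEK293T cells alongside empty vector. Within a week you'll know whether the antibody recognises claudin-15, although not what else it binds in intestine. Some endogenous claudins run well above the transfected band, probably as SDS-resistant oligomers, so probe your organoid blots uncut and let the knockout show which bands are specific. Add related claudins to the transfections if you can borrow the plasmids. Skip the blocking peptide, because it also blocks off-target binding through the same antibody site.

If your organoids are mouse and someone can send Cldn15 knockout organoids or tissue, that is the quicker route. If editing isn't established in your lab or the knockouts grow poorly, use two independent lentiviral shRNAs with qPCR confirmation, supported by a second antibody against a different epitope.

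Order the guides and start expanding cultures now, and test the controls with the same fixation and imaging settings as your real experiment.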